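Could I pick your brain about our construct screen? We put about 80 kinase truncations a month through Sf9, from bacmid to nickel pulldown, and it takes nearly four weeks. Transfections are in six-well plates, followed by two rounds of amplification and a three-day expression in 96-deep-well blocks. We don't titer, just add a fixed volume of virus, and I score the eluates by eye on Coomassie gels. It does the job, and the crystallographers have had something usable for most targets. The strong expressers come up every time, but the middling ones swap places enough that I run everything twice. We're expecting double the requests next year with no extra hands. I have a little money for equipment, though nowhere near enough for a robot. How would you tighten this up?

I'd drop one amplification and control the virus dose. Uneven dosing is the likeliest reason your middling constructs swap places, followed by settling, aeration and scoring by eye.

1. Transfect in suspension in 24-deep-well blocks, starting with 2 to 3 mL at 1 million cells/mL and 1 µg bacmid per mL. Harvest after five days and amplify once, saving three or four days.
2. Use a YFP bacmid such as EMBacY to spot weak stocks without titering, and reamplify only those. With your current bacmid, look for growth arrest and swelling at 24 to 48 hours.
3. Check infected wells for sediment as soon as shaking stops, since swollen Sf9 can settle at speeds that suit healthy cells. For 2 mL round, U-bottom wells on a 3 mm orbit, use about 1,200 rpm for both amplification and expression. Other setups need their own check. If mixing stays poor, express in 24-deep-well blocks for better aeration, using 3 mL at 2 million cells/mL, about 250 rpm on a 25 mm orbit, and breathable seals.
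4. Include a strong and a middling reference in each block, and score against them by densitometry in Fiji. Sort into good, borderline and negative, since close rankings will always shuffle.
5. Repeat only poor infections and borderline constructs for targets with nothing better. This is where you gain most of next year's capacity.

Spend the money on an adjustable-spacing multichannel, then a cell counter that reports diameter.

Before switching, run 24 familiar constructs through the new process and check that you'd pick the same winners. If well-infected cultures still vary, pull down one lysate in several wells to check for uneven resin dispensing.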